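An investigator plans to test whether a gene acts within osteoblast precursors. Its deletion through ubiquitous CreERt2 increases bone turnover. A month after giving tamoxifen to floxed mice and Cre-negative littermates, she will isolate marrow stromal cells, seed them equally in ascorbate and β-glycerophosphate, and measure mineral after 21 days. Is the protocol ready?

Begin with what the protocol leaves unequal, which is the cells' environment before the assay. Living material can retain the effects of earlier conditions long after it has been moved. For example, unpurified heart cells derived from stem cells tend to connect poorly if replated late, even after time to recover. The cause is unknown, but the result can pass for disease.

Here, one group spends a month among mutant neighbours and possibly altered hormones. Any lasting change in its responsiveness or composition would be attributed to the missing gene acting inside it.

The osteoclast lineage supplies a warning. Marrow macrophages taken after body-wide deletion can form more osteoclasts in defined M-CSF and RANKL, although deletion in culture has no detectable effect. Carry-over may explain that entire phenotype. Whether stromal cells are affected, and in which direction, needs testing.

As written, therefore, the protocol cannot support an intrinsic role. She should isolate cells from mice never given tamoxifen and divide each preparation between vehicle and 4-hydroxytamoxifen before differentiation. The macrophage dose, 300 nM for 72 hours, is a starting point to adjust against viability and deletion measured by genomic qPCR. She should then subtract the treatment's effect on mineral in Cre-negative cultures from its effect in Cre-positive cultures.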